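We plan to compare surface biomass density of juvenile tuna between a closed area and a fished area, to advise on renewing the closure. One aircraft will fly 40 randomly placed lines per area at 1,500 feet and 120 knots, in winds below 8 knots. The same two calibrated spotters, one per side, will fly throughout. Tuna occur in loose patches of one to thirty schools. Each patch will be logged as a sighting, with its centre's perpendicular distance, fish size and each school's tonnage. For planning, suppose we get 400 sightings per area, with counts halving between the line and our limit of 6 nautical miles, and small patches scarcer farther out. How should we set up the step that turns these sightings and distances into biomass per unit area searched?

The natural choice is line-transect estimation with patch size as a detection covariate, since large patches are visible farther away. First, though, we need to know whether falling counts mean missed fish.

Random lines rule out a systematic density gradient away from the aircraft. Calm weather and the same spotters limit differences between areas, and calibration addresses the tonnage of a school once seen. None of that fixes how schools become patches.

Because patches are loose, spotters might log three small ones nearby but merge the same schools into one at five miles. That would give fewer sightings and fewer small patches farther out without losing any tonnage. A detection correction would then add fish already counted, possibly unequally if the areas differ in aggregation. Conversely, schools could be missed within distant patches, understating their size.

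We can separate these by summing tonnage in equal distance bands. Regrouping alone leaves tonnage flat while counts halve, whereas real losses make it decline. Patch counts cannot tell us which is happening.

So we should base the estimate on tonnage against distance, using one-mile bands in each area. If it is flat within useful confidence limits, we divide total tonnage by line length times the full 12-nautical-mile width. If it declines, we fit that decline, scaled to one at the line, and use twice the area under the curve as the effective width. We then bootstrap whole lines, including the fitting, for the closed-to-fished ratio.

Our one precaution is to check for a blind strip beneath the aircraft and exclude it from both data and searched area.

We expect tonnage to fall more slowly than counts. We can be fairly confident in this as a comparison of surface biomass, provided near-line detection is similar in both areas, while regrouping remains an unconfirmed risk.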